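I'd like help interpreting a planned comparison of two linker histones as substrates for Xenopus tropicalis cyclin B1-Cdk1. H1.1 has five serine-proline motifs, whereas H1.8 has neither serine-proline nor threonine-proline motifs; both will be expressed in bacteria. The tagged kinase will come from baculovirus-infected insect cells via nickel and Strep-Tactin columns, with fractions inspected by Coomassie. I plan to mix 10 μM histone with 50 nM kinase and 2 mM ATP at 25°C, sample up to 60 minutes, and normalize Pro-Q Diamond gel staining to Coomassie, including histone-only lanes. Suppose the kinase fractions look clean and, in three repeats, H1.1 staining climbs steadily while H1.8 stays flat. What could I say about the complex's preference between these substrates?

The two histones differ in more than their proline-directed motifs, so the first question is whether normalization treats them equally. Their sizes and compositions give different Coomassie responses, and their Pro-Q Diamond backgrounds may differ too. These errors would not cancel exactly between proteins, but they should stay constant over each time course. They could distort a numerical ratio, whereas turning a steady rise into a flat line would require H1.8 phosphate to be almost invisible to a largely sequence-independent stain. Prior saturation of H1.8 is also implausible after bacterial expression.

The histone-only lanes lack everything in the kinase preparation, so they cannot exclude an insect kinase carried along with Cdk1. To explain the result, however, that contaminant would have to survive two different affinity columns, escape Coomassie detection, outperform 50 nM Cdk1 on a classic Cdk1 substrate, and happen to favour the histone bearing five Cdk consensus motifs. That combination is unlikely. A contaminant with broad activity toward basic proteins would probably label H1.8 as well.

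The supported conclusion is that cyclin B1-Cdk1 strongly prefers H1.1 under these conditions, phosphorylating it progressively while producing no detectable H1.8 phosphorylation within 60 minutes. This fits the kinase's proline-directed specificity and the motif content of the two proteins. The flat trace places H1.8 below the detection limit, so it gives neither a precise fold preference nor proof of zero phosphorylation. Assigning the H1.1 signal to particular serines would require site mapping or alanine substitutions.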